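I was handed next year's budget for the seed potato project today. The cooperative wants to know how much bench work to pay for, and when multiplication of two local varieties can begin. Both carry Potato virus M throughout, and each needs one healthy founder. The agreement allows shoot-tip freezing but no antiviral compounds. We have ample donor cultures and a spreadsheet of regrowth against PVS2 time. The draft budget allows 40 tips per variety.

Both cost and date depend on clean plants per tip, which the spreadsheet does not show. Forty tips at the best regrowth time would probably buy me a rack of infected shoots. For this virus I need to prolong PVS2 until only around 3–5% of frozen tips regrow. I cannot get the same effect by underexposing, stopping at moderate overexposure or skipping the nitrogen.

First I will cost a pilot for each variety at 120, 135 and 150 minutes at 22°C, with freezing. I will count organized shoots, since simple survival would greatly overstate recovery.

For the main run, a 95% chance of a founder takes ln(0.05)/ln(1−y) tips, where y is the regrowth fraction times the clean fraction. A planning value of one in 60 means about 180 per variety. The evidence behind both that value and the regrowth target is sparse, so I will request 300 each and revise once we have our own assays.

RT-qPCR comes at three months, with negatives retested after three greenhouse months. I cannot promise multiplication sooner than six months after the main freeze, and the pilot comes before that.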